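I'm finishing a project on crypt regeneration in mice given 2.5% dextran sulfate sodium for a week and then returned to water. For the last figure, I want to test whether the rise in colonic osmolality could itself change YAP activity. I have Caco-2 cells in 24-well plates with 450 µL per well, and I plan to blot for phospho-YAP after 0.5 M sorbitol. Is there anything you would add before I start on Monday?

Change the main dose to 0.1 M. The regenerating colon runs roughly 100 mOsm/kg above baseline, so your plan overshoots about fivefold. Anything from 0.2 M up is expected to increase inhibitory phosphorylation, while the tissue-matched dose should reduce it. Your figure could end up suggesting that an activating signal suppresses YAP.

On Monday, treat equally confluent wells with 0, 0.05, 0.1, 0.2 and 0.4 M for 20 minutes, then lyse. Not every lab gets the same outcome and the supporting data are sparse, so you need to see whether Caco-2 cells show the reversal.

If they do, make the figure by adding 50 µL of 1 M sorbitol in medium to your 450 µL, with 50 µL of medium for controls. Quantify phospho-S127 and phospho-S381 against total YAP, and use qPCR to look for increased CTGF and CYR61. Stay at that concentration even if the difference is subtle.

Finally, knock out OXSR1, which should block both the phosphorylation loss and the transcript gain. Silencing NLK will probably leave the phosphorylation loss untouched.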